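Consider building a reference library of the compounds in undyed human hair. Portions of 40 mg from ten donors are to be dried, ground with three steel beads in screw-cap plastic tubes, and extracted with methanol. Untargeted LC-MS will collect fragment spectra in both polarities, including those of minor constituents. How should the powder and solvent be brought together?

The first thing to notice is that grinding acts on the vessel as well as its contents. When scuffed plastic is later wetted with an organic liquid, it becomes a second, unintended sample.

Methanol poured into these bead-scratched tubes would therefore yield an extract of both hair and tube, even with the best consumables. Plastic compounds could be catalogued as constituents of hair. Blanks would expose most such entries, but minor constituents whose signals were suppressed would simply be left out of the library.

Powder and solvent should meet in a tube that has never been milled. Transfer the dry powder, without beads, to a clean, tared tube, and resist scraping or rinsing out the remainder. Weigh what arrives, then add 1 mL of methanol and sonicate on ice for an hour. Give blanks the same milling and a mock transfer. To correct for the powder left behind, list each abundance as intensity divided by transferred mass.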